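A receptor-free mutant is meant to show how bacteria behave when the antibacterial protein colicin N cannot bind. Deleting the enzyme that attaches a required surface sugar stops the usual potassium leakage. Deleting one that supplies the sugar barely changes it, possibly because enough receptor survives.

Retinal physiologists seek a similar blank with drugs that block glutamate receptors. The pathway signalling darkness can keep working, probably through incompletely blocked receptors, and its output may be credited to another source. Both controls hinder a process and are mistaken for its absence.

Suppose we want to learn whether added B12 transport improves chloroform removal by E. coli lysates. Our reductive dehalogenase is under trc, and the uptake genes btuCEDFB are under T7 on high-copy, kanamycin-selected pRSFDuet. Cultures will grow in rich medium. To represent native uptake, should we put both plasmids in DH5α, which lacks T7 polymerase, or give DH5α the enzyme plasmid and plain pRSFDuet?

The first option disables genes but leaves them present, and a trickle from each of many copies can add up. Withholding polymerase resembles cutting the sugar supply or applying the blockers, while omitting the genes resembles preventing attachment. The first baseline would probably read high, making added transport seem unimportant.

Choose the second. The helper can roughly double cobalt loading and activity in DH5α, possibly through background transcription, although an effect of the vector itself has not been excluded. Compare helper and empty vector within DH5α, where trc expression can outperform BL21(DE3) even with native uptake. Supply 1 µM hydroxocobalamin, induce anoxically with 1 mM IPTG plus iron and cysteine overnight at 15 °C, and compare product per amount of cells.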